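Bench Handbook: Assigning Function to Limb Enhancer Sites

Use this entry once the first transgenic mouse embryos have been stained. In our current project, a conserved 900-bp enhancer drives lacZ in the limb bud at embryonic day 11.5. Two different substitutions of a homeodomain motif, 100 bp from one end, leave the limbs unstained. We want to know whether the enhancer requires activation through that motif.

1. Test two nested truncations past the motif beside the substitutions and wild type, because any substitution might locally disable an otherwise sufficient enhancer. Matching losses support activating input.
2. If truncation preserves staining, invert 50–80 bp around the motif, with and without the substitution, varying breakpoints. Expression from both versions supports local disruption, although precedent is thin.
3. Before dismissing activation, especially without rescue, mutate neighbors alone and with the substitution, because truncation may remove an activator and repressor together. Stronger or restored staining suggests a repressor.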